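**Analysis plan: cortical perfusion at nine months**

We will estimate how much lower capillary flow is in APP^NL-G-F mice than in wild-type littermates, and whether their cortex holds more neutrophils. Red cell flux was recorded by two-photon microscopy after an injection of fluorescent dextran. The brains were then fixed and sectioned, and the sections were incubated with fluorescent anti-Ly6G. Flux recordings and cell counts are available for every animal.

Anti-Ly6G can shrink a flow deficit when it circulates during recording, probably by weakening neutrophil adhesion in amyloid mice. Findings vary between laboratories, so anyone injecting it should compare flow before and after dosing. Here the antibody touched only fixed sections and cannot have affected flux.

We will therefore average flux within each mouse, compare genotypes with Welch's t-test, and report 1 − (model mean/wild-type mean), with its confidence interval, as the untreated deficit. Neutrophil densities will also be compared by animal. No correction or additional cohort is needed.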